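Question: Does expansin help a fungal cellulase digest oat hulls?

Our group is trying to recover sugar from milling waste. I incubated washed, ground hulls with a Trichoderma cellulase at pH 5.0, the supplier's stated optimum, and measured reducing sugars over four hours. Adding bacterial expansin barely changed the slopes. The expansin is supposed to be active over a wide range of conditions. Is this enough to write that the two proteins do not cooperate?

Best answer: The boost an expansin gives an enzyme can depend on pH, and it need not peak where the enzyme does. For the cellulose-grafting enzyme HTG, assistance from the expansin EXLX1 can all but vanish at the optimum of 5.5, despite being pronounced near 4.5 and moderate around 6–6.8. An expansin's broad activity range does not rule this out. One untested idea is that HTG at its best loosens cellulose sufficiently by itself.

That is narrow evidence and may not carry over to cellulases, but you can check. Try pH 4.0, 4.5, 5.0, 6.0 and 6.5, provided activity stays measurable, and verify each value in the complete slurry. Run at least triplicates with expansin and with matched buffer, sampling while sugar release is linear. Correct with inactivated-enzyme blanks, then report both proportional and absolute rate increases at each pH.

If an effect emerges, confirm that it rises with dose and survives excess bovine serum albumin, and that expansin alone releases no sugar. For now, you can claim only that you detected no enhancement at pH 5.0.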